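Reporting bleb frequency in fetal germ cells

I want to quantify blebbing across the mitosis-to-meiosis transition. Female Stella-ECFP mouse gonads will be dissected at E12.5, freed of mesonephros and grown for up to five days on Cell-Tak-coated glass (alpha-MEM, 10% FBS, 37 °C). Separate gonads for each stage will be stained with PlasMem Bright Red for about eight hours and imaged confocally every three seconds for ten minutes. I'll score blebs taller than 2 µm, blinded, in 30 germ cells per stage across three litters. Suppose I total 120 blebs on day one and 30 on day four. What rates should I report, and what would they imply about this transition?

I need the denominator first. Thirty cells watched for ten minutes give 300 cell-minutes per stage. Blebs typically expand and retract over tens of seconds or longer, so three-second frames should catch them, provided that each is counted once.

If the conclusion later proved wrong despite clean scoring, where would I look? My first suspect would be culture itself, because developmental age and time since dissection advance together. Early injury could stimulate blebbing, or later deterioration could suppress it. To explain the whole result, though, injury would have to generate three quarters of the day-one blebs, or deterioration would have to suppress the same share. These cells remain within their somatic tissue, have had at least the staining period to settle, and ordinarily enter meiosis in such explants. A contribution is plausible, but I doubt that it accounts for a fourfold change in healthy tissue.

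Next I would ask whether I could see the same things at both stages. Stella expression declines as female germ cells enter meiosis, so choosing bright cells could favour those lagging behind. However, ECFP persists for a while, and selecting less advanced cells would tend to shrink a developmental decline. Membrane visibility should be comparable because separate gonads receive the same fresh staining and brief imaging, without accumulating dye exposure or light damage. Missing three times as many blebs as I detect only on day four seems unlikely with clear outlines.

I would report 0.4 blebs per cell per minute on day one and 0.1 on day four, equivalent to four and one per cell per ten minutes, for blebs taller than 2 µm in the imaged section. That 75% fall indicates that blebbing subsides as cultured germ cells pass from mitosis into meiotic prophase, although it does not establish that meiotic entry causes the decline.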